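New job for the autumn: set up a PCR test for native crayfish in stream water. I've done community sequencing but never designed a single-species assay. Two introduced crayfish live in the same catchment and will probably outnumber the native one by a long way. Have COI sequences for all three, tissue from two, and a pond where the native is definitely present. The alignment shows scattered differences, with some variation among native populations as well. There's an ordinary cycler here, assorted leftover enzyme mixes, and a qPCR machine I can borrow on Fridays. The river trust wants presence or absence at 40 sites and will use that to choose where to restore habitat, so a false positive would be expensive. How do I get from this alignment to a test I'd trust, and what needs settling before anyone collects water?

I'd build a probe qPCR assay, since the probe adds specificity and 40 sites will fit into several Fridays. Look for a published one first, as validating is quicker than designing.

1. Target 80 to 150 bp conserved across native populations, with several mismatches to both invaders in each primer, especially at the 3′ ends, and in the probe. Check with Primer-BLAST.
2. Get tissue or a synthetic fragment for the third species, and buy one inhibitor-tolerant probe mix based on non-proofreading Taq. Avoid proofreading leftovers even for trials, as they can remove those 3′ mismatches and let invader DNA amplify.
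3. Optimise annealing around 60°C, aiming for 90 to 110% efficiency, and measure the detection limit with replicated dilutions.
4. Mismatch discrimination varies with primer and enzyme, so confirm in your final mix that abundant invader DNA stays negative and doesn't mask ten native copies. Redesign if either fails.
5. Test your pond, invader-only water and ideally a stream with natives, sequencing the positives.

Before collecting, settle timing, replication and the decision rule with the trust. Sample by early autumn, while crayfish are active, taking three 1 to 2 litre samples and a field blank per site. Run at least three reactions each with an inhibition control. I'd require two positive water samples and sequence confirmation, and report negatives as "not detected".

DNA travels downstream, so confirm by torch or hand survey before committing restoration money. Disinfect and dry gear between sites, because it can carry crayfish plague as well as DNA.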